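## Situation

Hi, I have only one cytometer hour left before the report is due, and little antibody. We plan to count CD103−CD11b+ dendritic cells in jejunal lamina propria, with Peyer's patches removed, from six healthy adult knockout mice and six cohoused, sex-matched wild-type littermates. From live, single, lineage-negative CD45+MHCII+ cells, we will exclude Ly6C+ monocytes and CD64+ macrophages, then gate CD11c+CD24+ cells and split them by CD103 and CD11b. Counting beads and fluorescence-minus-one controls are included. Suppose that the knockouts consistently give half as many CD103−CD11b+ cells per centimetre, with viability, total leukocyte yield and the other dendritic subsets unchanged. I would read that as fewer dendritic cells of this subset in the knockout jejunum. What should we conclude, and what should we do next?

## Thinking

The proposed reading is that the knockout jejunum holds fewer CD103−CD11b+ dendritic cells. The question is whether anything else could halve that count while leaving the other measurements intact.

Poor digestion or cell death could lower recovery, but either should also disturb viability, total leukocyte yield or the neighbouring subsets. A loss during extraction confined to one subset and one genotype is conceivable, but nothing here suggests it. A shift in proportions caused by another population expanding does not apply, because beads give absolute counts per centimetre.

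Contamination by monocytes and macrophages is the most serious candidate, since they share CD11b and can express CD11c and MHCII. A fall in those cells could masquerade as a fall in this subset. The panel already deals with that by excluding Ly6C+ and CD64+ cells and then requiring CD24. Uneven inclusion of organised lymphoid tissue is limited by removing Peyer's patches, and chance sampling of small follicles would be unlikely to give a consistent, selective halving across six animals per group. Cohoused, sex-matched littermates make microbiota, sex and background poor explanations.

The cells could also have changed their markers. Gaining CD103 would move them into the double-positive gate, which is normally larger in small intestine and might absorb them unnoticed. That would still leave fewer CD103−CD11b+ cells, so it bears on the mechanism and leaves the count standing. Reduced CD24 could push cells out of the parent gate, but a general reduction should also affect the other subsets, which are unchanged. A reduction in this subset alone remains possible, as with any population defined by markers, and gives no particular reason to spend scarce antibody.

None of these alternatives is strong enough to change the plan. The remaining hour should go to the twelve samples and their controls as designed. If the result is as supposed, the report can state with good confidence that knockouts have about half as many CD103−CD11b+ dendritic cells per centimetre of jejunal lamina propria, showing each mouse and the gating, and leaving the cause open.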